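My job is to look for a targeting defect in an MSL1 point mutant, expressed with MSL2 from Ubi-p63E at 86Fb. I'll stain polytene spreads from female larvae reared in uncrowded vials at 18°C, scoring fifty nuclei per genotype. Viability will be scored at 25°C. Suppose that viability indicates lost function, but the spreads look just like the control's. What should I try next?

The two assays would differ in rearing as well as readout. Rearing conditions can alter protein supply, and an impaired protein can look competent when there is enough of it. My spreads might therefore conceal weak targeting, and send me hunting for a downstream defect.

The known direction fits. MSL1 and MSL2 from this promoter and site accumulate to higher levels at 18°C than at 25°C, contrary to GAL4/UAS experience. Nobody knows why, and my mutant needs its own test.

So I'd next repeat the spreads at 25°C, with mutant and control at equal copy number. Alongside, I'd blot female glands from independent rearings at both temperatures for MSL1 and MSL2, using twofold dilutions. If the normalised levels match, dose is an unlikely explanation. If they differ, I'll interpret viability using only the 25°C spreads.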